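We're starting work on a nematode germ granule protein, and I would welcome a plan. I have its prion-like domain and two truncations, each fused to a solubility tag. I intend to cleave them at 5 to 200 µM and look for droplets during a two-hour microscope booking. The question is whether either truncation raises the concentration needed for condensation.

Move your booking to 12 hours after cleavage begins. A prion-like domain can stay clear at a concentration that later condenses, for about 10 hours in the case of purified FUS domain. Treat the lag of your proteins as unknown and 12 hours as a starting value. At two hours, a merely slow truncation could look unable to condense.

Extend weakly interacting constructs to about 300 µM. Add 1 µM protease, seal the chambers immediately so that they don't dry, and incubate at 20°C. Verify digestion in separate aliquots at around 30 minutes.

Since yours is a different protein, follow up at a concentration that condenses overnight. Cleave a fresh sample, add a trace of preformed droplets to half, and watch both halves for two hours. If slow nucleation is holding it back, expect prompt growth only in the seeded half, which justifies the longer wait. Seeds that don't grow call for checking cleavage, oxidation and evaporation.

For this first comparison, image all three constructs at 12 hours and report their apparent thresholds with that time attached.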